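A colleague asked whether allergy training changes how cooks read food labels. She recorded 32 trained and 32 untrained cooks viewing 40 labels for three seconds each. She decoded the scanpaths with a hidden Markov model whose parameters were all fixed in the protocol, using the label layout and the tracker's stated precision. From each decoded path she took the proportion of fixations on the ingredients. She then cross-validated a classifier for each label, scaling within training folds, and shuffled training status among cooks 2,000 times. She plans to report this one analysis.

The point to check in a review like this is where the model parameters came from. When hidden Markov models are estimated from short scanpaths using random initial values, different seeds can lead to different conclusions. Averaging over images does not reliably remove that variation, and permuting labels cannot detect it. Such work has to be repeated under at least ten seeds, with all of them reported.

Here, the protocol fixed every parameter. The model was never fitted, and decoding a given scanpath returns the same most likely path each time. Her feature therefore has no dependence on initialization, and one analysis is appropriate.

The remaining choices are sound. One feature is modest for 64 cooks, scaling uses training data alone, and shuffling whole participants respects the design. She should make the usual check that shuffled accuracy averages close to 50%, then report it with the observed mean accuracy and p = (1 + b)/2,001, where b is the number of shuffled means at least as large as hers. She can go ahead with the write-up.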